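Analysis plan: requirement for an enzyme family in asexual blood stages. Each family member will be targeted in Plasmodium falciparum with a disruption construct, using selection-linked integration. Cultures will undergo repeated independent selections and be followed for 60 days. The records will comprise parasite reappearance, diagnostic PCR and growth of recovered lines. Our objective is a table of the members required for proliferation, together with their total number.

Failure to recover integrants will never suffice for a call of essential or likely essential. Replicate selections share a construct and a locus, so a technical obstacle can defeat them all.

1. We will estimate f, the failure rate among dispensable genes, from targets with established viable knockouts. Until then we will use roughly one in six. That figure rests on thin evidence, so calculations will also cover values from 0.05 to 0.4.

2. We will compare the number of failures with f times the number of targets. Similar numbers will mean that all failures could be technical. Assuming essential genes always fail, we will calculate P(essential | failure) = p/[p + (1 − p)f] for plausible essential fractions p. In a redundant family with p near 0.05, about three quarters of failures would be dispensable at our working rate.

3. Every failure will be entered as "Undetermined (no integrants recovered)".

4. We will search for earlier verified knockouts. Transposon predictions and knockdown phenotypes will occupy separate columns, since either can disagree with a clean knockout.

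5. Unresolved genes will undergo DiCre excision of the catalytic region. We will confirm excision by PCR and protein loss where detectable, then follow growth against mock-treated controls for about four cycles.

6. "Essential" will require that verified inactivation stops proliferation. Where feasible, we will confirm this in independent clones or, for proteins outside the secretory pathway, by knocksideways.

7. "Dispensable in vitro" will require continued proliferation after verified disruption or excision. The type of evidence and the measured growth will be reported separately, because viable mutants can be slow.

8. Untested failures will remain undetermined and be excluded from the essential total.

Conclusions will cover asexual growth in our culture conditions only. They will not extend to other stages or the combined loss of related genes.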